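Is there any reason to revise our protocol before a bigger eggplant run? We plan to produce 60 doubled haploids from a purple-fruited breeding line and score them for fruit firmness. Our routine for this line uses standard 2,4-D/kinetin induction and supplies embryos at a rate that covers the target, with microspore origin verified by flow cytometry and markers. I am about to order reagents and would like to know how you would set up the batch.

Whether an eggplant anther makes callus or embryos can depend on the induction medium as well as the genotype. Some backcross lines with Solanum elaeagnifolium give only callus on standard plates even when properly staged, but give embryos on Gelrite-set half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. That makes the complete recipe worth comparing with the standard one whenever a callus-only line is about to be discarded.

Your line already supplies enough embryos, and you have verified where they come from. There is nothing for a switch to fix, and no demonstrated gain in final doubled haploid yield to justify one. I would run the batch like this.

1. Divide 60 by your usual number of doubled haploids per plated anther, and add a margin for contamination. Use finished plants for this calculation, because embryo counts ignore later losses.
2. Check a few buds under the microscope to confirm that your usual anther length still gives plenty of vacuolate microspores.
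3. Plate on your existing medium, with 5 mg/L of 2,4-D, the same amount of kinetin, and 120 g/L sucrose.
4. Retain your established temperature schedule. A typical one is a day at 4 °C for the buds, eight days in the dark at 35 °C for the plates, and then 25 °C under diffuse light for 16 hours a day.
5. Subculture on R medium every 15 days, move embryos with cotyledons to your hormone-free growth medium, and acclimatise the rooted plantlets.
6. Run flow cytometry on the new plants, and confirm that diploids are homozygous at virtually all markers that were heterozygous in the donor. Recheck haploids later, and put those that have not doubled through your normal doubling procedure.

Order the same reagents as before and run the whole batch on standard medium.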